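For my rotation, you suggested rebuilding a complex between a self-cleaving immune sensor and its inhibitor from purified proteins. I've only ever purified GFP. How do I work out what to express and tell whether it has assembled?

Start from the closest published structure and copy its construct boundaries and expression host. Assuming we're talking about human NLRP1 and DPP9, I'd make full-length DPP9, the sensor's self-cleaving FIIND domain (the whole sensor is much harder to handle), and a separate copy of FIIND's C-terminal piece, UPA. The full complex needs free UPA, which cleaved FIIND barely releases. Fuse SUMO directly to UPA's first residue, 1213, so the cells expose the correct N-terminus.

Co-express all three in Sf9 insect cells, with removable GST on FIIND, and allow about a month for virus and expression. Extra UPA may not always be necessary, so check with a preparation lacking it. Make an uncleavable FIIND mutant alongside for comparison.

Purify on glutathione, remove the tag and run size exclusion, keeping everything cold. Without GFP's colour to follow, save a gel sample at every step. The FIIND should show two fragments plus some uncleaved protein. Don't mistake these for degradation.

To test assembly, look for an earlier peak than DPP9 alone, containing both proteins and clear of the void volume. A pull-down with a beads-only control is a cheaper first look. Both can look successful through weak binding of FIIND alone, so weigh the complex by SEC-MALS (size exclusion with light scattering). Expect a leading peak around 250 to 265 kDa, versus 200 for bare DPP9 dimer. Mass photometry also gives stoichiometry, if the complex survives dilution.

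Bring me your construct plan before ordering, and ask whether anyone already has the viruses, which could save you weeks.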